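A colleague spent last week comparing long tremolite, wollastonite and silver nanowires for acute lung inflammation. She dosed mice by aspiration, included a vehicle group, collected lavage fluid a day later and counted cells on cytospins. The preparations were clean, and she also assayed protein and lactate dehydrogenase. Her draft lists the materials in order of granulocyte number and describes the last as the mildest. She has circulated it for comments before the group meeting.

The draft cannot yet call anything the mildest, because nobody has examined the tissue. A long mineral fibre can produce severe lesions while giving up fewer granulocytes than a gentler material, perhaps because congested areas wash out poorly. Protein and lactate dehydrogenase come from the same fluid and can miss the same damage.

She should repeat the work with mice assigned in advance to either lavage or histology, identically dosed and killed at the same time. Short-fibre and long-fibre controls should join the vehicle group. If numbers are tight, she could ligate one lung for histology and lavage its partner with a smaller volume. She should also report fibres per dose, dividing the mass given by mean fibre mass (density × π × diameter² × length / 4).

For whole-lung lavage, she should use three 0.8 mL washes of cold saline, log the recovered volume and multiply the cell total by the proportion of granulocytes. The unlavaged lungs should be instilled with 10% formalin and embedded with the lobes flat. Because one lobe may miss scattered lesions, each needs 4 μm sections stained with haematoxylin and eosin. A reader unaware of treatment should apply a predefined scale to infiltrates, early granulomas and interstitial thickening, including that around vessels and bronchioles.

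The decisive step is to read both results together. Agreement supports an order. Heavy lesions with an unremarkable count indicate a probable underestimate, and that material should appear as tied or unresolved with both results displayed. A mild label requires both to be low.

This bias is sparsely documented and its size is unknown, so no correction factor is justified. She can check for it through the long-fibre control, where a response confined to tissue would discredit the lavage ranking. She should also inspect recovery in discordant groups, remembering that normal volumes do not exclude retained cells. Neither endpoint establishes long-term safety.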